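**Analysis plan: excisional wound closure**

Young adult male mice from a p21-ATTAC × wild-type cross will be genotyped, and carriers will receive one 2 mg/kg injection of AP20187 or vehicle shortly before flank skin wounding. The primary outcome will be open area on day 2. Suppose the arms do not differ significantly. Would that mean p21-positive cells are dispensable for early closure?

We will not draw that conclusion. These carriers are heterozygous, and this dose delays early closure in homozygotes without significantly affecting heterozygotes. Because laboratories' results differ, we will check locally, injecting intraperitoneally 3 hours before wounding and measuring closure on days 1–3. A separate, full-sized cohort will provide dermal p21 counts 24 hours after dosing. Clear, adequate depletion will justify keeping heterozygotes. Poor depletion will prompt a direct comparison with homozygotes on the same regimen, and we will switch if they deplete clearly more.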